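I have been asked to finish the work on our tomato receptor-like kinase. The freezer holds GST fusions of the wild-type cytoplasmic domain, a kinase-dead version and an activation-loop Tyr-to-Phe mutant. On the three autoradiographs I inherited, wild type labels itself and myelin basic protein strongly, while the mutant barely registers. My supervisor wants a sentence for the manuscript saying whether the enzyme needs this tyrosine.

Every lane contains a GST fusion. Healthy wild type does not clear the tag, because a conservative mutant can be nearly silent on GST yet active on MBP while wild type works on both. A fourth film, or ATPγS detection, would only describe the same construct again.

So my first job is cloning. I will purify all three proteins with each tag in parallel, and remove the tag from part of each batch, remembering that cleavage may not undo misfolding. I will measure both reactions at equal kinase molarity in the linear range, then calculate (mutant rate − dead rate)/(wild-type rate − dead rate) for each format.

I can write "required in vitro" if that stays near zero, or "substitution tolerated" if activity survives throughout. If formats differ more than independent batches do, I will write "construct-dependent" and check aggregation, stability and loop phosphorylation.

Evidence for such reversals is thin, so only the comparison will tell me whether ours is affected. Today's provisional sentence is that the mutant is nearly inactive as a GST fusion.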